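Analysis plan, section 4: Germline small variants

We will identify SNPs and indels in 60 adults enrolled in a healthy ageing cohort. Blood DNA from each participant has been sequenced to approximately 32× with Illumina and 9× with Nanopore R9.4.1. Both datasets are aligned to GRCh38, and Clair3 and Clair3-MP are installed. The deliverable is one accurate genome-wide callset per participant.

We will call Illumina reads alone. Shallow Nanopore reads add conflicting indel evidence in repeats and could roughly triple the error, even with a model trained on this mixture. Joint calling will be reserved for samples below about 15× Illumina, and reconsidered for SNPs and duplications if Nanopore approaches 30×.

Because results vary across laboratories, the analyst will test this choice on a held-out truth genome at our depths. For SNPs and indels separately, switching requires (1 − joint F1)/(1 − best single-platform F1) to be below one.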